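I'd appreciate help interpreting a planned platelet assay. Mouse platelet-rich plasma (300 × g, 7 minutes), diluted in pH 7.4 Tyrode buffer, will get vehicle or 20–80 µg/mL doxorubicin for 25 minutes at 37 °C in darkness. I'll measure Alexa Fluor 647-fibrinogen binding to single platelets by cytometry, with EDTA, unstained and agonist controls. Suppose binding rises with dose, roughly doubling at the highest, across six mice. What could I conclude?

The cytometer responds to far-red light from each platelet-sized event, so I first wonder whether doxorubicin could supply that light without any extra fibrinogen. It enters cells and fluoresces, but it absorbs mainly around 480 nm and negligibly at the roughly 640 nm used for Alexa Fluor 647. With normal red-laser detection, I'd expect an inactive drug to leave this channel essentially flat. A drug-treated tube without labelled fibrinogen would confirm that easily.

Could drug aggregates bridge platelets? These doses are roughly 35 to 140 µM, where doxorubicin does stack into dimers and small oligomers. Those are nanometre-scale and reversible, however, while large fibres and gels generally need millimolar concentrations. Doubling the signal would require substantial particle formation, which seems unlikely in 25 minutes with plasma protein binding some of the drug. Gating on single platelets also largely removes the extra brightness of clumps.

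Membrane damage might make platelets nonspecifically sticky, but that binding should largely survive EDTA, whereas binding to activated integrin αIIbβ3 should disappear. I'd therefore compare EDTA tubes at the highest dose as well as with vehicle.

Provided that EDTA removes the increase, I'd conclude that doxorubicin dose-dependently increases fibrinogen binding to mouse platelets, about twofold at 80 µg/mL, indicating αIIbβ3 activation. The agonist control will show how that compares with a strong response. The conclusion applies in vitro at concentrations above usual clinical plasma levels, and leaves the signalling pathway and any thrombotic effect in vivo open.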